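A hasty reader of a rehydration score would assume that whatever was drunk and not urinated has rehydrated the athlete. But poorly absorbed carbohydrate from a concentrated milk drink holds water in the bowel. That water leaves in stool while still counting as retained, flattering the stronger drink.

An ordinary antibody assay for the blood protein ANGPTL3 misleads similarly. The protein inhibits a lipase when assembled in threes, but serum appears to contain mostly inactive single chains. The assay counts both, overstating the active supply.

Each number is named after one contributor while collecting several. The smaller that contributor's share, the worse the exaggeration.

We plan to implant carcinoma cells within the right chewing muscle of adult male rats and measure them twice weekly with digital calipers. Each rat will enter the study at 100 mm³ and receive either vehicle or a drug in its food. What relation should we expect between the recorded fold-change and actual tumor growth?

This baseline also pools the target with its surroundings. Muscle between the jaws corresponds to the stool water or single chains, so expect an inflated start and understated growth. Unlike stool, muscle cannot be collected separately during the experiment, so the separation has to be made in an image.

In mouse cheeks, a reading near 100 mm³ often corresponds to almost no tumor, even when duplicated and blinded. In rats this is a suspicion, and the size of the error needs checking.

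1. Measure tumor-free cheeks blind, by calipers and CT, to find each method's floor.
2. Scan before allocation, estimating tumor by automated left-right comparison. Inspect the overlays and rescan some repositioned rats.
3. Enroll above the imaging floor, and randomize within blocks of imaged volume.
4. Calculate fold-change only between scans. Without imaging, randomize on a fixed day and compare later absolute volumes.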